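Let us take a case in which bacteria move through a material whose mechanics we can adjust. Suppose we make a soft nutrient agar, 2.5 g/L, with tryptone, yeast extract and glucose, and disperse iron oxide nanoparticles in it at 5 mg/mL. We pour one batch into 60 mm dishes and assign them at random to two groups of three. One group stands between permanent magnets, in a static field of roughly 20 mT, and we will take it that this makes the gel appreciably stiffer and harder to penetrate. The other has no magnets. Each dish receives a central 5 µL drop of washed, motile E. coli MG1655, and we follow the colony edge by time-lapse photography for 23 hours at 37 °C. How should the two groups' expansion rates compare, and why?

At 2.5 g/L, agar forms a loose, water-filled network through which E. coli can swim. The cells consume nutrients near the inoculum and follow the resulting gradients outwards, so the speed of the colony edge depends both on how fast they multiply and on how easily they pass through the gel. If we make that network harder to penetrate, runs are interrupted more often and cells spend longer trapped, which slows the front.

We might wonder whether the field also acts on the bacteria themselves, since only one group experiences it. To matter, it would have to shift growth or swimming by an amount comparable to the effect of the gel. But MG1655 has no magnetosomes, and at 20 mT the magnetic energy of an unpaired electron is roughly ten thousand times smaller than thermal energy. The flagellar motor runs on the proton motive force, which such a field leaves essentially untouched, and a static field delivers no heat. We can therefore set a direct effect aside.

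Both groups come from one batch, so they share the same nutrients and particle load, and the difference that the cells encounter is mechanical. After a similar initial lag, we expect the plots of radius against time to diverge. The colonies between the magnets should expand more slowly, because the stiffened gel offers more resistance to their movement.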